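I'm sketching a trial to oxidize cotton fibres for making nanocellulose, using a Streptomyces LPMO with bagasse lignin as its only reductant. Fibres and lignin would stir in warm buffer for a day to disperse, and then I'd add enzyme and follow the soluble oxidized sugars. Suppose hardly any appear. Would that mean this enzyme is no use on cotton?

That alone wouldn't rule it out. MtLPMO9 yields less when its sole donor, wheat-straw lignin, first sits with swollen cellulose for a day at 50 °C, even with nothing discarded. Labs report mixed outcomes and my materials differ, so my dispersal step is a risk to test.

I'll compare it with adding unsoaked lignin and enzyme simultaneously, using three replicates each, blanks without enzyme and equal time after dosing. Unless dispersing first does at least as well, I'll assess the enzyme with simultaneous addition.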